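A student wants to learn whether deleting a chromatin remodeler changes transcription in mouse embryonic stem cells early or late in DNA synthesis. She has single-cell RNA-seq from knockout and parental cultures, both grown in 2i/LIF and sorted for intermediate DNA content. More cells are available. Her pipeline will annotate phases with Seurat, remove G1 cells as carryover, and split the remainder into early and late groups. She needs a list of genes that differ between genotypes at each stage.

**Question 1. What would her cleanup step do to the gene lists?**

It would probably remove more than half of her real S-phase cells, including most of mid-S. Seurat's G1 label means only that the S and G2/M scores were both negative. Because control genes are coarsely matched, the scores need not center on zero, and false G1 calls can far exceed a quarter. She would be comparing small remnants: early cells labeled S and late cells labeled G2/M. She should keep the cells labeled G1.

**Question 2. How can she establish each cell's stage?**

She should measure DNA and RNA together in new cells of both genotypes, spanning S-phase and including G1 controls. Lysis with carboxylic acid magnetic beads captures chromatin and leaves RNA in the supernatant for full-length sequencing. She amplifies the DNA, obtains about four million reads per cell, and counts them in 40–80 kb bins, widened for sparse coverage. After correction against the controls, a two-state hidden Markov model identifies replicated bins. The replication score is 100 × replicated bins / analyzed bins, omitting X, abnormal chromosomes and blacklisted regions. She retains scores of 10–90%.

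**Question 3. How does she get from there to the genotype comparison?**

She models log expression against that score with a generalized additive model for each gene. Markers must pass a false discovery rate of 0.01–0.05 and reach 1 TPM in at least 20% of cells. A borrowed list is a poor substitute, since cell systems can share few markers. She checks that a diffusion map of her markers tracks replication, and that Plk1 climbs along it in her existing data. Support for this approach comes from very few lines, so she checks each genotype separately. She can then test differential expression between cells at matching stages.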